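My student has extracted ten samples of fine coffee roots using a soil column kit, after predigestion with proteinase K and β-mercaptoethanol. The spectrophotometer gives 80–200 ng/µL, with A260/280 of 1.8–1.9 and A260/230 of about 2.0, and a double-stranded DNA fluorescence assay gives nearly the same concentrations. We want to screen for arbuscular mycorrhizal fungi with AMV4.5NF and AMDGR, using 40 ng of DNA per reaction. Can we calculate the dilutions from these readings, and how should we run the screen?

Yes, use the readings as they stand. Absorbance becomes misleading in coffee-root extracts when other ultraviolet-absorbing compounds come through, lowering the ratios and inflating the apparent concentration. In that situation the concentration is only nominal, and it takes a trial PCR to avoid discarding usable preps. Your spectra are clean and agree with fluorescence, so the ordinary calculation holds.

Dilute each extract to 20 ng/µL. For a sample at 100 ng/µL, mix 10 µL with 40 µL of water. Then 2 µL supplies your 40 ng of total DNA, most of which will come from the plant.

Set up 25 µL Taq reactions with each primer at 1 µM, and include a positive control and a no-template control. Amplify for 35 cycles, holding 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Score a distinct band near 300 bp as positive if the controls behave, and sequence representative products to confirm what they are. All ten extracts can go straight into the screen without further cleanup.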